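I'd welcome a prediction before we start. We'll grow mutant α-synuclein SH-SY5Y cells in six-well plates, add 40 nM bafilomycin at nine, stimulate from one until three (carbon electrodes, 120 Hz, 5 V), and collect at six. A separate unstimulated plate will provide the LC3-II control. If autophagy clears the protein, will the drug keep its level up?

Your control and your experiment differ in the very treatment being tested. Whenever that is so, the treatment might undermine the inhibitor unseen, leaving the pathway looking irrelevant. In your wells, α-synuclein may well fall by about a third despite bafilomycin, and that wouldn't exclude autophagy. Stimulation can also remove most of the drug's LC3-II signal, though the evidence is limited and the reason unknown.

So validate bafilomycin in stimulated wells, and collect at three, because markers might reaccumulate by six. Use your α-synuclein cells for vehicle and drug, each with and without current, and normalize LC3-II to a loading control. Unless the drug raises it about as much with current as without, don't label the protein loss autophagy-independent.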